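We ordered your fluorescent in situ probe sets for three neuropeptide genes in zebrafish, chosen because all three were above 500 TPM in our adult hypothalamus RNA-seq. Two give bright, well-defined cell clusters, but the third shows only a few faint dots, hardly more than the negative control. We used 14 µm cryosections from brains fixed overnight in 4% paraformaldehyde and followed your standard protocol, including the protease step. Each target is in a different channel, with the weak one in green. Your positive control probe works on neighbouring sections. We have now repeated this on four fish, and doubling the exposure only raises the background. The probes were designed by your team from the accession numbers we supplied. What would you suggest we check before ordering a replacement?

My first suspect is the green channel, because fixed adult brain autofluoresces most strongly there and a weak dye or failing detection reagent is easily swamped. Your two good targets largely clear the fixation and protease steps, but the positive control only clears green if it was detected in green.

The quickest test is to run two neighbouring sections, one with the weak target in far red and one with the positive control in green, alongside a negative control. Depending on the chemistry, this means swapping the fluorophore or asking us for a compatible probe and amplifier. If the target appears, keep it in far red and give green to your brightest gene. If the control is also weak, use fresh green reagents and check the filters.

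If green works, the next possibility is that your sections miss the cells. A neuropeptide can reach 500 TPM from one small nucleus spanning only a few sections, and the same levels could miss it in all four fish. Check ZFIN or published expression patterns, then stain every third section through the hypothalamus and preoptic area. Include the pituitary if it could have been in your RNA-seq dissection.

The third possibility is that the accession doesn't match the expressed transcript. View your reads over that exact sequence in IGV, checking for the wrong paralogue, an unused exon or a shorter 3′ UTR than annotated. Check too whether the reads sit mostly in a long 3′ UTR, since the TPM could then overstate the RNA available to probes in the coding sequence. Send us the coverage plot so we can compare it with the probe positions, and ask how many probe pairs fitted, since short neuropeptide transcripts leave little room. Poor overlap calls for a redesign, as an identical replacement would fail too.

If all of that checks out, run RT-qPCR within the probed region on fish matched to your staining animals for sex, age and feeding state. Strong expression there would justify a fresh probe set, with a conventional DIG riboprobe and chromogenic detection as a fallback that avoids autofluorescence.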